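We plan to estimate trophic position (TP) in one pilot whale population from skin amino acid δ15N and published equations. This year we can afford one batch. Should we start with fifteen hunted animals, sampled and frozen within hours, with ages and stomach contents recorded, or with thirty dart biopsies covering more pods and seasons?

Decay would ordinarily count against carcasses, but freezing within hours answers that. The larger issue is that you are carrying equations into a species they weren't fitted to. Their constants reflect physiology, and without an independent answer for some samples, a physiological difference looks exactly like an ecological one.

In killer whales, the usual glutamic acid–phenylalanine equation reads about two levels low. I suspect it would underestimate pilot whales too, but biopsies alone couldn't tell you by how much, and you might infer a diet of lower-level prey.

Start with the hunted animals. From their stomachs, calculate expected TP as one plus the diet-weighted mean prey TP. Compare that with the proline estimate, TP = 1 + (Pro − Phe − 3.1)/4.5, which is plausible in Norwegian killer whale skin. Results from other labs are mixed: it can run low in sperm whales and, on thin evidence and for unknown reasons, high in belugas, reversing their order. If it misses badly for you, don't rely on it or assume that threonine will substitute. If it agrees, use it within this population's skin only, and seek modest differences between pods by clustering multi-amino-acid profiles.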